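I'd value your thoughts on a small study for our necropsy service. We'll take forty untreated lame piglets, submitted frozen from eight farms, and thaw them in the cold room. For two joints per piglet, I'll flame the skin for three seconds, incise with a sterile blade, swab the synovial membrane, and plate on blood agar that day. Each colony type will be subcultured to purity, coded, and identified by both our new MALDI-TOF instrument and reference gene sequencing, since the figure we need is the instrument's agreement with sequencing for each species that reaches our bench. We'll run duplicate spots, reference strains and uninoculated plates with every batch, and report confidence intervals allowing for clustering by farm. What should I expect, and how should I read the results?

You will probably recover a mixture of joint pathogens, such as Streptococcus suis, Streptococcus dysgalactiae, Staphylococcus hyicus and Trueperella pyogenes, along with skin and gut organisms and some sterile joints. Freezing may kill fragile bacteria, thawing may let others spread, and three seconds of flame may leave survivors. Plain blood agar will also generally miss Glaesserella and mycoplasmas.

Those would be serious problems if you were asking what made the piglets lame. Your comparison, however, begins with a purified colony, and a contaminant tests the instrument as fairly as a pathogen does. It is also part of what reaches your bench. Nor should freezing distort the spectra, since you will be measuring freshly grown subcultures.

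MALDI-TOF libraries tend to be strongest for human clinical isolates, so there is a real risk that porcine organisms will return low scores or the name of a close relative. That is precisely the weakness your study should expose. Sequencing can itself struggle with close relatives, particularly if the target is 16S, so an isolate it resolves only to genus cannot count for or against a species call. Coding, duplicate spots, reference strains and blank plates already cover the main handling errors.

The tightest limit is likely to be numbers. Eighty joints may yield plenty of a few species and only one or two of the rest. Even ten agreements from ten independent isolates leave a lower 95% limit near 70%, and isolates from one farm may be a single strain. With only eight farms, your adjusted intervals will themselves be approximate.

I would run the study as designed. Read each species' agreement alongside the number of isolates and farms behind it, distinguishing a wrong name from no identification. High agreement across several farms supports using the instrument for that species, while rare species remain provisional, and neither result tells you what caused the lameness.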